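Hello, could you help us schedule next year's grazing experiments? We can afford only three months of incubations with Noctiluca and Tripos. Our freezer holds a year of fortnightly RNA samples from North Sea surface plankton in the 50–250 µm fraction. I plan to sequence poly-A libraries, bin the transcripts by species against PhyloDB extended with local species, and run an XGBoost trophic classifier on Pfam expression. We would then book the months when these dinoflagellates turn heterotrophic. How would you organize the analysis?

Bin against EukProt as well before you book anything. In this plankton, with this classifier, the reference changes the calls for Noctiluca over an entire season and for Tripos over a shorter spell. Your schedule could rest on a switch that EukProt would not show.

1. Confirm that both databases contain your species, and bin the same assembly against each. Identity above 90% is one workable cutoff.
2. Keep the model's selected Pfams, fill absent ones with zeros and apply the training scaler. Classify only profiles expressing more than 800 of them.
3. Compare samples classifiable in both runs, and take monthly majority calls for each run.
4. Check the calls against known biology and each bin's summed photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression. These totals inherit the binning, so don't use them to break ties.

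Target a predicted switch only if both runs show it and the pathways fit. Otherwise, record both calendars as unresolved and place incubations inside and outside the disputed period, so that your feeding measurements can settle it.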